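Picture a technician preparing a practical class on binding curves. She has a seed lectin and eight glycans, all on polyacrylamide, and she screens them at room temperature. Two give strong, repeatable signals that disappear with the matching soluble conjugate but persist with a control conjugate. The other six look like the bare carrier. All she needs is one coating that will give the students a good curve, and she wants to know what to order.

Should those six blanks hold her up? They would if she meant to claim that the lectin cannot recognize them, because a sugar that fails on one carrier may bind on another. That claim would call for albumin versions, a cold incubation and a check on natural glycans. But remember what she needs, which is one working coating. She has two confirmed hits, and an overlooked ligand would take nothing away from either. One carrier is enough. She should order whichever hit gives the cleaner curve and run the class under the same conditions.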